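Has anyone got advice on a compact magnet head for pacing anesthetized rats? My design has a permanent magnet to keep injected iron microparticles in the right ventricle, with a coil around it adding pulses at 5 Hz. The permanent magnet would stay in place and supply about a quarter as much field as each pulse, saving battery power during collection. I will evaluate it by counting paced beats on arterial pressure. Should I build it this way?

I would build a head whose field can switch off. With an ordinary electromagnet, a steady current one-quarter of the pulse size nearly wipes out capture in rats at 5 Hz, despite enough particles remaining. Your permanent magnet would also keep pulling between pulses, even at zero coil current. The penalty is known for holding current, so check it on your own hardware if you prototype the hybrid.

Make that magnet removable. Count synchronized pressure beats with it fitted, then remove it and deliver brief square pulses without reinjecting. Better capture means the magnet goes. If neither arrangement paces, check particle load, position and field. Other results are ambiguous because capture fades, so you would need separate, freshly loaded rats.

Unless that comparison favors the hybrid, use a plain coil on a low-coercivity core. Collect under steady current, then pulse for 40 ms with 160 ms off, confirming that the current reaches zero. Design around some washout and only 4–20 seconds of pacing in most rats.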